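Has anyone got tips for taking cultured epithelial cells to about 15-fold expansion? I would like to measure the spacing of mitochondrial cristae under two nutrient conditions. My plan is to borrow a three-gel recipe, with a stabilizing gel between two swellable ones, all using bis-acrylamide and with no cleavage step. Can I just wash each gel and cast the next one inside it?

Run a small comparison before deciding. Washed gels still hold tethered vinyl groups that can take part in the next polymerization. For mouse brain, an intervening quench improves expansion fidelity, although the basis is users' experience and not a quantified trial. It is untested in cultured cells, so don't count on it being either helpful or harmless to your cristae.

Cut several denatured, expanded first gels in two. Put one piece from each in 0.2% ammonium persulfate with 0.2% TEMED in ultrapure water, no monomer, and agitate gently for 2.5 hours at 37 °C. Keep the other pieces in water at that temperature for just as long. Wash everything in water for 30 minutes at 37 °C, then at room temperature. After casting and washing the stabilizing gel, give each piece its same bath and washes again, and finish the expansion.

Have someone code the samples, then rate distortion and structural continuity. Use the quench for both nutrient conditions only if the treated pieces come out ahead, since a tie makes it optional for your recipe.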